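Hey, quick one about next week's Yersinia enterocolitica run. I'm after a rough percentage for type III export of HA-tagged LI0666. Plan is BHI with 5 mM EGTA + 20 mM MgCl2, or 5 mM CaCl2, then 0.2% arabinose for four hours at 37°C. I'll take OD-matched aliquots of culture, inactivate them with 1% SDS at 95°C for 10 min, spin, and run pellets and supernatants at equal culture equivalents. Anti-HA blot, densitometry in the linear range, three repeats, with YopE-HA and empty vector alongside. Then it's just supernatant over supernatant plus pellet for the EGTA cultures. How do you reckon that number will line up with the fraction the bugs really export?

It'll come out far too high, probably close to 100% whatever the bugs really export, because you're heating them in SDS before you spin.

A little lysis during calcium-depleted growth is the usual worry, and that might add modestly to the supernatant. Here, though, 1% SDS at 95°C for ten minutes will lyse essentially every cell and solubilise its protein. Intracellular LI0666-HA will join the exported pool, leaving mostly debris in the pellet. The calcium cultures will look just as strongly "secreting", as will YopE-HA in both conditions. Empty vector only checks antibody specificity, and neither repeats nor linear densitometry can recover the split once the pools have mixed.

Spin the live culture first, under your usual containment, then take off the supernatant and pass it through a low-binding 0.22 µm filter. Inactivate the two fractions separately with SDS and heat, TCA-precipitating the supernatant beforehand if it needs concentrating. Load equal culture equivalents as planned, and probe for a cytoplasmic protein such as DnaK to see whether cells leaked during growth or handling.

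If DnaK stays in the pellet and YopE-HA appears in the supernatant with EGTA but barely with calcium, your formula will give a reasonable rough export percentage. A secretion-deficient strain, such as a yscN mutant, would confirm that LI0666 is leaving by the type III route.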